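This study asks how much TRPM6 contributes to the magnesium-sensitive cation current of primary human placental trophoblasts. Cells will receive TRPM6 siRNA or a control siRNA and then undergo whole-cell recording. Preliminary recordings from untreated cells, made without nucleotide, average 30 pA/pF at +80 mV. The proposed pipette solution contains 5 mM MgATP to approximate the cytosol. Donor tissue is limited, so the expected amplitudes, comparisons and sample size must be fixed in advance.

Before fixing the sample size, we will predict each group's current at the proposed MgATP concentration using I = I0 / (1 + ([MgATP]/IC50)^1.8), where I0 is that group's nucleotide-free plateau. Starting IC50 values will be 3.2 mM for controls and 1.5 mM for complete loss of TRPM6, with the same slope assumed for both.

At 5 mM, controls should retain about 30%, or 9 pA/pF. Cells lacking TRPM6 should retain about 10% of an already reduced I0, giving under 3 pA/pF, and partial knockdown should fall between these. Planning on 30 pA/pF would assume the insensitivity reported for overexpressed heteromers, whereas native TRPM6 gives only about twofold protection.

The remaining steps are as follows.

1. Both groups will be recorded with and without MgATP. Losing TRPM6 both reduces the current and increases its sensitivity, and a single comparison at 5 mM would mix those effects.

2. Free Mg2+ will be equal in these solutions. This controls a separate inhibitor but leaves MgATP inhibition in place.

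3. An interleaved pilot will compare 0, 2 and 5 mM, measuring the developed current at +80 mV near 400 seconds. Our parameters come from mouse trophoblast stem cells and may not transfer to human tissue. If the ratios depart from prediction, we will titrate MgATP and fit new curves.

4. We will keep 5 mM only if knockdown currents are clearly above leak. Otherwise we will use 2 mM, the low end of the cytosolic range, where about 70% and 35–40% should remain with and without TRPM6.

5. Current identity will be established by outward rectification and suppression by high internal Mg2+. Inhibition by MgATP is expected in controls and will not count as evidence that TRPM6 is absent.

6. Cell and donor numbers will be calculated from amplitudes and variances in the final solutions. We will report the nucleotide-free difference and the fraction remaining in MgATP separately, accounting for donor.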